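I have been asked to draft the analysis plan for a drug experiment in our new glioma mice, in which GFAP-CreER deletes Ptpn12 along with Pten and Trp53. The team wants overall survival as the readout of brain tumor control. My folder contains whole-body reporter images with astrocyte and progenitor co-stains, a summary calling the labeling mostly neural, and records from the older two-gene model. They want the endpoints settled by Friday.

Survival only reflects glioma control if gliomas are why the mice die. That sends me back to the reporter images, where nothing marks endothelium. GFAP-CreER can reach a small share of skin endothelial cells, and with these three genes gone, that can mean angiosarcoma in almost the whole cohort. The older records cannot reassure me, since Pten/Trp53 loss alone does not produce those lesions. I could end up measuring time to euthanasia for skin tumors.

I'll request CD31 on induced and uninduced reporter tissues, with scalp, feet and perianal skin first. We will pick out vessels before viewing the reporter channel, and use ERG and confocal stacks to exclude adjacent glia and pericytes. I want the labeled fraction of endothelium at each site. A negative needs about 3,000 cells, drawn from several mice, to exclude 0.1%.

Our line may differ from the one known to do this, and labeling would only establish risk. If we see any, I'll specify regular checks for dark skin lesions, recorded reasons for euthanasia, and brain imaging as the direct readout.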